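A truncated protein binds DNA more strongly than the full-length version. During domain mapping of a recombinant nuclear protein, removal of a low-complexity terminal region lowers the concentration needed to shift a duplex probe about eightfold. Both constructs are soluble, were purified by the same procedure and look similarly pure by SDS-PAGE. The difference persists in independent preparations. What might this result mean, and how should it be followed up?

The likeliest explanation is autoinhibition. Low-complexity tails, particularly acidic ones, often contact the DNA-binding surface and compete with DNA, or simply repel it. Eightfold corresponds to about 1.2 kcal/mol, well within reach of such transient interactions.

Three alternatives deserve checking, since each could recur in every preparation:

- The full-length protein may be less active because the tail promotes oligomerisation or, especially if basic or RG-rich, retains host RNA that masks DNA binding. SDS-PAGE reveals neither. Compare gel filtration profiles and A260/A280 ratios (about 0.6 is clean). If a ratio is high, repeat the shifts with RNase-treated and mock-treated samples of both proteins, including protein-only and RNase-plus-DNA lanes. A narrower gap implicates RNA. Before trusting an unchanged one, confirm that the protein stayed soluble and the RNA is gone. Repurify with a 1 M salt wash and heparin or anion exchange if needed.
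- The full-length complex may dissociate faster during electrophoresis, which a solution assay would reveal.
- Concentrations may be biased by different dye responses, although this is unlikely to explain eightfold. Use A280 with each construct's own extinction coefficient.

I would first titrate both proteins against DNA held at least tenfold above the weaker Kd to measure their active fractions. Then measure affinity by fluorescence anisotropy, with probe well below the tighter Kd and 100 to 150 mM salt. If the difference survives RNA removal and correction for activity, the tail really does weaken binding. If it disappears, the preparation or gel was responsible.

For a confirmed effect, these experiments address the mechanism:

- Make three or four nested deletions. An abrupt change locates an inhibitory element, while a gradual one suggests distributed charge, which you can test with neutralising substitutions.
- Add the isolated tail to the truncated protein. Inhibition supports direct contact, but may need tens to hundreds of micromolar, so a negative result is inconclusive.
- Compare specific and scrambled DNA, because the truncation may gain affinity while losing selectivity.
- Compare NMR spectra of both constructs, if size permits, to locate the contact surface.

Before claiming biological regulation, test whether a partner or modification relieves the inhibition, and compare chromatin occupancy in cells at matched expression. Check first that the deletion spares the nuclear localisation signal.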